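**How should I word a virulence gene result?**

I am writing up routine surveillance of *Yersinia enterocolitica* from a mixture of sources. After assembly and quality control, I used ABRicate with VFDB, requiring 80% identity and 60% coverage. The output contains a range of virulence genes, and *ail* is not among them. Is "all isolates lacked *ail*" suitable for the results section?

**Best answer**

Validate the search on a known *Y. enterocolitica* carrier, and confirm by annotation, before using that sentence. For now, say that the screen gave no hits and that carriage is unresolved.

That combination of database and thresholds can fail on every *ail*-positive genome of your species, however well assembled. Finding other genes does not validate it, and neither does finding *ail* in *Y. pseudotuberculosis*. A divergent reference is the suspected cause. The evidence covers only one database version and one pair of cutoffs, so test your own installation.

Look up the source species of its *ail* entry, then screen a documented biotype 2/3 or 4 carrier without changing anything. No hit means that your negatives cannot be interpreted.

Next, run Bakta on your assemblies and align possible *ail* genes to a same-species reference, since OmpX can be labeled similarly. Set cutoffs using known carriers and non-carriers instead of just relaxing them. Look again at negatives that contain *ystA* or virulence plasmid genes.

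Publish the resulting count with your methods, database version, thresholds and controls. Even confirmed absence does not establish harmlessness.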